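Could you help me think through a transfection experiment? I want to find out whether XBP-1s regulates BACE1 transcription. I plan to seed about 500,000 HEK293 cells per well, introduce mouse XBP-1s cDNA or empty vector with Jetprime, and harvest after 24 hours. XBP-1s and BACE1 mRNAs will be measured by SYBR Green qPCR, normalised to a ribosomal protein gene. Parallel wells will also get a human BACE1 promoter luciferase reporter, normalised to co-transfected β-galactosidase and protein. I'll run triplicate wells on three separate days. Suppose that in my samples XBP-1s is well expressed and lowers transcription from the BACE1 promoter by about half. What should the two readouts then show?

I first wonder whether HEK293 cells could create or hide the response. They would need to lack or supply a decisive cofactor, but they express BACE1 and respond to XBP-1s, and the repression is already assumed here. The cell line only limits extrapolation to neurons.

Next I consider what else the transfection does. Jetprime and DNA can stress cells, but empty vector shares that burden. XBP-1s could alter the promoter driving β-galactosidase, although this would need to approach twofold to erase the effect. That seems unlikely, and activity per unit protein would reveal it. Residual plasmid will also amplify as XBP-1s, so I would use DNase and a no-reverse-transcriptase control, with primers recognising the mouse sequence.

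Then I ask which cells each assay sees. Luciferase comes from transfected cells, whereas BACE1 mRNA includes untransfected cells and older transcripts. With roughly 70–80% transfection, halving transcription gives about 0.6–0.65 of control, even after complete turnover.

I therefore expect both readouts to fall. Normalised luciferase should be about half of control. XBP-1s mRNA should rise strongly, while BACE1 mRNA should reach roughly 0.6–0.8 of control, a delay of 0.3–0.7 cycles, depending on its half-life. That would support repression, though not necessarily through direct promoter binding.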